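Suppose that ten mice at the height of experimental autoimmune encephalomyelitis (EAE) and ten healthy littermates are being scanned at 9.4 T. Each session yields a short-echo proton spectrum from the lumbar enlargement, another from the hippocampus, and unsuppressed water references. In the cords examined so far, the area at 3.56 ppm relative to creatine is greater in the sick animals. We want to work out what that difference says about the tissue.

A quick report of "more myo-inositol, hence gliosis" would probably name the wrong molecule. To see why, write the spectrum, with other signals removed, as

S = gG + mM + noise,

where G and M are the glycine and myo-inositol basis spectra, and g and m are their amounts. Fitting M alone by least squares gives, on average,

estimated m = m + g(G·M)/(M·M).

The overlap G·M is substantial because the resonances lie about 15 Hz apart, while cord lines are typically over 20 Hz wide. Glycine is therefore counted as myo-inositol, and integration cannot separate them either. The error grows with g, which is roughly half of m in hippocampus but nearly twice m in lumbar grey matter. The procedure follows from this.

1. Remove the bias by including both metabolites in a sequence-matched basis from the start. Fit out to 4.2 ppm so that the 4.06 ppm resonance constrains m.
2. Since g depends on tissue composition, position voxels consistently in grey matter. Use an echo time near 14 ms, and limit overlap by rejecting water linewidths above about 28 Hz.
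3. Since M cannot mimic G perfectly, refit without glycine and compare residuals at 3.45–3.65 ppm. They should clearly worsen in cord but hardly change in hippocampus.
4. Since overlap inflates uncertainty, accept Cramér-Rao bounds only up to about 15% and report how many animals pass per group. If m mostly fails, its change is undetermined.
5. Since scalar coupling suppresses M at echo times near 30 ms, scan phantoms and a few mice there. Glycine should weaken but persist.
6. Since creatine is the denominator, verify its stability against water.

A rise in g suggests altered amino acid metabolism accompanying inflammation, while gliosis requires separate evidence, such as glial staining. Support for this assignment is narrow, so these checks matter, and it should not be assumed for white matter or human cervical cord.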